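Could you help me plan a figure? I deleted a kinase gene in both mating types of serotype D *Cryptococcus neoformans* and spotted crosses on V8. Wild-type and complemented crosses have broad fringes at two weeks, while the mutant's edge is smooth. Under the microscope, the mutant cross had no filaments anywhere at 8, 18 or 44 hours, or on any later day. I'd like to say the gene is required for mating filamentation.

Most people would photograph the spots side by side, and that is right here. Late fringes can mislead when a mutant lacking a repressor filaments early and then falls behind at the edge, which calls for diluted slide cultures. Labs differ on that effect, so check the early observations. Yours show no filaments then or afterward, so there is no early burst to miss.

Repeat the ordinary spots with independent deletion isolates, show wild-type and complemented controls, and report that the gene is required for mating filamentation under these conditions.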